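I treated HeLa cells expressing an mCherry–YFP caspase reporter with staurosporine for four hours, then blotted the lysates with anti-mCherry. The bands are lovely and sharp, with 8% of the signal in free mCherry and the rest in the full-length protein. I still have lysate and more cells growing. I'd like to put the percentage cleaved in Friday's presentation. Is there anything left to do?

Yes, because the true figure could be half or more. Anti-mCherry blots can miss much of the released mCherry while still giving sharp bands. Blot the same lysates with anti-GFP and calculate product/(product + uncleaved) for the YFP side. Both fragments could be lost alike, so also measure FRET loss, which needs no transfer, scaling it between uncleaved and fully cleaved controls. The bias is not well characterized across setups, and these checks will show whether yours has it. Until then, write, "Free mCherry was 8% of the signal; actual cleavage may be much higher."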